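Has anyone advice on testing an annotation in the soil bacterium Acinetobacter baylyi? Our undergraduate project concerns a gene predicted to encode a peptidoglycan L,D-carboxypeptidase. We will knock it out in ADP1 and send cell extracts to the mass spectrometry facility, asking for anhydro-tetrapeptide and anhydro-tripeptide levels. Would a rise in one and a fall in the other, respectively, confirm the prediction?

That shift is normally read as failed trimming, but it is not specific. In the related A. baumannii, it follows loss of the transpeptidase LdtAb as well as the carboxypeptidase ElsL. Ask the facility for UDP-MurNAc-tetrapeptide too, plus UDP-MurNAc-pentapeptide to verify detection. Of those two mutants, only the one lacking ElsL accumulates the tetrapeptide precursor. ADP1 may differ, so run its wild type alongside. If your knockout accumulates it, proceed to blocking import and assaying the purified enzyme. If not, analyze the wall's cross-links and stems before accepting the annotation.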